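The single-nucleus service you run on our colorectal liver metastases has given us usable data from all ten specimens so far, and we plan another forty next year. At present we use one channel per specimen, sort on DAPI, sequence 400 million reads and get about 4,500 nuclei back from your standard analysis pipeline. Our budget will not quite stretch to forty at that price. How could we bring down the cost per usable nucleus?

The best saving is to pool specimens in each channel and sequence less deeply. You currently use nearly 90,000 reads per usable nucleus, whereas 25,000 to 40,000 is usually enough for cell types and states.

We would pool four patients per channel, sorting equal numbers from each, and aim to recover about 20,000 nuclei with GEM-X chemistry. Their natural genetic differences let us separate them with souporcell or Vireo and remove most doublets. That should leave roughly 4,000 per specimen. At 600 to 700 million reads per pool, forty specimens would need ten channels and around 60% less sequencing. Isolation and sorting costs remain, and each patient needs a SNP array or existing exome, ideally from normal tissue, to identify their nuclei.

Before committing, we should downsample your ten datasets to 30,000 reads per nucleus and check that your findings hold. It is also worth reviewing what the standard filters discard, since immune nuclei with little RNA can sometimes be recovered at no extra laboratory cost. Nuclei from dying tumor regions may also fail the usual 5% mitochondrial cutoff. If many do, we could try about 50%, keeping groups with clear cell identities where tissue sections confirm cell death. We would then pilot one pool.

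Very necrotic specimens are best run alone, because their ambient RNA affects the whole pool. If genotyping is impractical, on-chip multiplexing gives up to about 5,000 nuclei from each of four specimens. Probe-based Flex is also worth pricing, though it is harder to compare with your first ten.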